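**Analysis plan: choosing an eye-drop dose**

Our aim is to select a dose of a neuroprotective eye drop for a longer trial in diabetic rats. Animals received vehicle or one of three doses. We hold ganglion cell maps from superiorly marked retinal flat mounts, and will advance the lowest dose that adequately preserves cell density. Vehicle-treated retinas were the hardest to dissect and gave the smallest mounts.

The small vehicle mounts may lack more of their cell-poor periphery. That would raise their density and make an effective dose look useless, while total counts would exaggerate protection. After inspecting the margins, we will therefore orient all maps, close relief cuts digitally, align them on the optic disc, and retain only territory present in every retina across all four arms. Each animal's count there, divided by that territory's area, will enter the dose-response model. The dose will be chosen from these values, with protection of the excluded periphery remaining untested.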